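At a glance, I would have said that the protein had left the DNA. In yeast, binding can be mapped by fusing a protein to a DNA-cutting enzyme and dividing its signal by that of the enzyme alone. But a mutation can boost the lone enzyme's cutting, lowering the ratio while binding holds.

I would have misread luminescent interaction screens too. Each protein pair's light is divided by a term for expression, on the assumption that background grows in proportion. When it grows more slowly, well-expressed partners score poorly despite binding. Both low scores come from a denominator behaving differently than supposed.

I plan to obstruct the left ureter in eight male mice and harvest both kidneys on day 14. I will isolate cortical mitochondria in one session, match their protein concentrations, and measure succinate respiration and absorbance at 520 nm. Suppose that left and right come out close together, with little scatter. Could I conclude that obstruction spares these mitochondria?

I would again be trusting a reference whose behaviour I hadn't checked, and any change common to both terms would cancel. My right kidney corresponds to the lone enzyme, since the intervention can reach it, perhaps through workload or circulating signals. The screen shares only the logic of a correction that erases signal. The direction I have to take from kidney work, which is sparse: by day 14, contralateral succinate respiration can be roughly halved, and starting absorbance can fall substantially. I might call the mitochondria spared when both sets are impaired, however small the scatter.

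All I could write is that no difference was detected between kidneys, and that the design cannot distinguish no effect from a bilateral one. Settling it afterwards would take a whole new cohort. So I will include sham-operated mice now, harvest them on day 14, process all three kidney groups together, and estimate each side's difference from sham with a confidence interval.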